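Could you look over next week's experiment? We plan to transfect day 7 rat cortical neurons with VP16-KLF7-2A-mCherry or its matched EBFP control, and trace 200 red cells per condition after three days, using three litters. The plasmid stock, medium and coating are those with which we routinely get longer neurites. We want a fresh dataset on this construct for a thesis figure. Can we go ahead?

I always pause when a test protein and its label are translated from one message. The linkage can reduce activity without any visible warning, particularly worrying when the only assurance comes from a related protein. KLF6 is the example here: in your very design it can lose most of its growth effect, for reasons nobody has established. It is therefore best used untagged, with one part separate reporter to four parts test plasmid.

That trap needs a construct whose function has been assumed. Yours contains VP16-KLF7, which works upstream of 2A-mCherry, and this exact plasmid already lengthens neurites under your conditions. You are borrowing no evidence from another protein.

So yes, run it as written. Keep the linked reporter, select cells by mCherry, and compare culture means from the three litters.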